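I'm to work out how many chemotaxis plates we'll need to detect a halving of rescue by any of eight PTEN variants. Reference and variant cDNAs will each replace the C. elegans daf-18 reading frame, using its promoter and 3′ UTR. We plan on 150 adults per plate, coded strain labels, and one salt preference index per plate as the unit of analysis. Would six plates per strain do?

Pseudoreplication isn't a concern, since we're counting plates rather than worms as replicates. But I'm being asked to detect half of an effect whose existence we've assumed. Putting a borrowed coding sequence under native control may secure a transcript without securing function, and then there is no effect to halve.

That's the trouble with this design. Reference PTEN between the daf-18 flanks makes full-length mRNA and still leaves worms avoiding salt like nulls. Low protein is a reasonable guess at why. No number of plates would reveal a weakened variant.

The construct therefore has to change before I calculate anything. Single-copy PTEN does rescue as native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette kept downstream, and I'll request all of that, since the decisive part is unknown. We'll run this reference, a matched null and wild type together. Rescue may be incomplete, so I'll set the plate number from the observed scatter and half the measured gap between reference and null.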